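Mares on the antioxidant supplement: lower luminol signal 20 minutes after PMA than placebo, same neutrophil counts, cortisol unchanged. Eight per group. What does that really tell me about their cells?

It tells you that their blood gave less detectable oxidant signal at that moment, which doesn't necessarily mean the cells made less. Equal counts argue against a difference in cell numbers, and unchanged cortisol makes a stress effect less likely.

There are three main explanations, likeliest first:

1. The supplement is scavenging oxidants or interfering with luminol's peroxidase-dependent reaction. Add plasma from each group to the same washed donor cells, or to a cell-free peroxide, peroxidase and luminol mixture. Less light with supplemented plasma supports this.
2. The timing has shifted. Horse whole blood can take about an hour to peak after PMA, so your reading is probably on the rise, where a slower response looks like a smaller one. Record for at least 90 minutes at 37 °C and compare peak, time to peak and area. Timing may differ with your protocol, so check that the curves turn down.
3. The burst really is smaller. Test washed neutrophils at equal numbers. Antioxidants can persist inside cells and affect DHR too, so PMA-stimulated oxygen consumption is the most convincing check.

I'd do the plasma test first, since frozen samples may serve, and record full curves at the next sampling. Check haematocrit as well, because red cells absorb light. With eight per group, plot individual mares, give a confidence interval and adjust for pretreatment values if you have them.

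For now, report "lower PMA-stimulated whole-blood chemiluminescence at 20 minutes". Claims of reduced oxidative stress or altered immunity would need other evidence, such as plasma isoprostanes or a bacterial killing assay.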